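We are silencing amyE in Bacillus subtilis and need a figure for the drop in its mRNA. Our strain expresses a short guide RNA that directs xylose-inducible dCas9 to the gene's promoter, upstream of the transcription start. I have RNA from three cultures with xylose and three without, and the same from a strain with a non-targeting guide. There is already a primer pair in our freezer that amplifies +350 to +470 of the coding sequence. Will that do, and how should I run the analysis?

The usual approach is to measure one amplicon in the gene body, and its flaw is that it assumes this stretch represents the whole message. That can fail when an antisense RNA pairs with the mRNA, because the paired site may be lost while downstream RNA survives. One then needs an amplicon with one primer inside the targeted region and one outside. Evidence for that local effect is thin and mixed, so antisense users should check by comparing both positions.

Your guide, however, takes dCas9 to promoter DNA. It reduces the number of transcripts started, so the beginning and body of the message fall together. Your freezer primers will do.

1. Treat the RNA with DNase, and reverse-transcribe equal amounts with random primers. Include reactions without reverse transcriptase to reveal leftover DNA.
2. Run a cDNA dilution series for amyE and a reference gene. Look for a single product and similar efficiencies, roughly 90 to 110%.
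3. Confirm that the reference Ct stays steady with and without xylose at equal RNA input.
4. Run every sample in technical duplicate or triplicate, alongside no-template controls. Average the technical replicates, then subtract the reference Ct from the amyE Ct to obtain each culture's ΔCt.
5. Subtract the mean uninduced ΔCt from the mean induced ΔCt to obtain ΔΔCt. The fraction remaining is 2^(−ΔΔCt). Calculate uncertainty from the independent cultures on the Ct scale before converting.
6. Repeat the calculation for the non-targeting strain to see whether xylose or dCas9 alone changes amyE. Also compare the two strains without xylose, since leaky repression would lower your baseline. Use samples from the same growth phase throughout.

If the controls behave, report the value from +350 to +470 as the fraction of amyE mRNA remaining.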